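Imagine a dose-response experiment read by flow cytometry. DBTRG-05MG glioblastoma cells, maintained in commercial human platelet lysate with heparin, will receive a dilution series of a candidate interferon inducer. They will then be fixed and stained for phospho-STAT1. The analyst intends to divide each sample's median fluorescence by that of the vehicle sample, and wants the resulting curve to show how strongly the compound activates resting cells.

Most people would begin by setting the vehicle sample to one and reading the curve from there. To see what that loses, build the signal from its parts.

1. After subtracting staining background, call the fluorescence of resting cells R. Let M be anything the medium adds. The vehicle sample reads R + M.

2. Let D be the increase produced by the compound in that medium. The treated sample reads R + M + D, giving a fold change of 1 + D/(R + M).

3. The quantity wanted is 1 + D₀/R, where D₀ is the increase in resting cells. The two can be relied on to agree only when M is negligible and D matches D₀.

4. In this line, M is a real term. UltraGRO lysate with heparin raises phospho-STAT1, phospho-STAT2 and phospho-IRF3 within two days, even at 2.5%, and other lysates should be assumed to do so until checked. A cytometer reads the same phosphorylation as a blot.

5. The vehicle divided by itself equals one for any M, so the curve cannot expose the shift. Subtracting M afterwards is no sure remedy, because D may also differ from D₀. The fold change could come out too small or too large.

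6. The correction must therefore be made in culture. Put vehicle and treated cells in 10% fetal bovine serum (FBS), free of lysate and heparin, preferably from stock never exposed to lysate.

7. For exposed stock, estimate M directly. Compare unstimulated cells in the old medium, FBS, and FBS with 2 U/mL heparin against never-exposed FBS cultures, using identical cytometer settings. Measure phospho-STAT1, plus IFN-β and MxA mRNA, in triplicate at 24 and 48 hours, and include interferon-treated samples to verify a response.

8. If the switched cells remain bright, give two or three FBS passages a try and measure again, replacing the stock if they stay bright.

Run the dilution series in FBS, on cells whose vehicle signal matches the never-exposed reference.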